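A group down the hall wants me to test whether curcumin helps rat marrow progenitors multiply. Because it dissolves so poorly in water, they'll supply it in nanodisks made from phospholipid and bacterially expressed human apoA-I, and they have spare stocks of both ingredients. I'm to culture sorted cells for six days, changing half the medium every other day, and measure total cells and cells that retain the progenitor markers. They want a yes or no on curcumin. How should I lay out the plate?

The usual layout would set curcumin disks against buffer, perhaps with free curcumin too, and its flaw is that only the test wells receive the carrier. Empty disk preparations of this kind raise both total cells and absolute LSK numbers in six-day cultures of mouse LSK progenitors. They look inert in a 24-hour β-catenin assay, so a short signaling test can't clear them. The effect is known in mouse cultures, and I can't assume that rat cells behave the same way. My plate has to show whether they do.

First, I'll ask for an empty preparation made in parallel with the curcumin disks, using the same lipid and apoA-I stocks. This is the step that matters most, because disks from another batch wouldn't represent what goes into my test wells.

Second, I'll divide one pool of sorted cells among replicate wells of buffer, empty disks and curcumin disks. It makes sense to match the two disk doses and to keep any leftover detergent or solvent equal throughout.

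Third, I'll keep every arm going for all six days and treat them alike at each feed. Whenever loaded disks are replenished, the empty ones will be too.

Fourth, I'll count viable cells per well and multiply by the marker-positive fraction to get absolute progenitor numbers. Percentages could stay flat while the whole culture expands.

Fifth, I'll compare empty disks with buffer on both counts. A consistent difference will mean that the carrier preparation is active in rat cells. It won't tell me which component is responsible, but I don't need that to answer their question.

Last, I'll compare curcumin disks with empty disks. If they beat buffer but only match the empty disks, I'll report no detectable benefit from curcumin. The group gets its yes if the loaded disks consistently yield more cells than the empty ones.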